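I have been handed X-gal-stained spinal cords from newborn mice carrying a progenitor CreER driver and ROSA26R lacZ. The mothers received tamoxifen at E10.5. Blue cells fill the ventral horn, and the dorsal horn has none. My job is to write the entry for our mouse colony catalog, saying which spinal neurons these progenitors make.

Writing "no dorsal neurons" would confuse undetected with absent. I'll check pulse timing and recombination efficiency first, since well-chosen drivers let ROSA26R mark most adult forebrain neurons. Labs disagree about its completeness, though. Qualitatively, it seems to skip some neurons in Fgf8-CreER and Fgf17-CreER forebrain lineages, even near birth, and nobody knows why. That may not apply to cord, so I'll test it with a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, matching age, tamoxifen and section level. This reporter omits progenitors, but dorsal neurons appearing only with it would suggest ROSA26R missed them.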